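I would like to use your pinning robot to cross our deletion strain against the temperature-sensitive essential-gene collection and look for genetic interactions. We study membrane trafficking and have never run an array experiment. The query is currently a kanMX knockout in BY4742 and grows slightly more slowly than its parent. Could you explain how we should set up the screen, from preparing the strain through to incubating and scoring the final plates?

Start by remaking the query, because the ts collection is also marked with kanMX and BY4742 lacks the haploid selection markers. Delete your gene with natMX in an SGA starter such as Y7092 (MATalpha, can1Δ::STE2pr-Sp_his5, lyp1Δ). Confirm both junctions and freeze two isolates promptly, since slow growers collect suppressors. You also need a control query with natMX at a neutral locus, screened alongside.

Use 1536 format with four colonies per allele, after piloting one plate through the whole procedure. Pin fresh query lawns and the array together on YPD for one day, then select diploids for two days on YPD with G418 (200 µg/ml) and clonNAT (100 µg/ml). Sporulate on enriched sporulation medium for five to seven days. Keep everything at about 22°C until the final step to protect the ts strains.

Select MATa haploids for two days on synthetic medium lacking histidine, arginine and lysine, with canavanine and thialysine (50 µg/ml each). Pin onto the same medium plus G418, then plus both antibiotics, allowing about two days each. Use monosodium glutamate (1 g/l) as the nitrogen source, because ammonium sulfate weakens the antibiotic selection. Finally, pin copies for 26°C and 30°C and photograph at 24 and 48 hours. Add 34°C if your query tolerates it, as some alleles only weaken there. Allow three weeks per run, and run both isolates.

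Measure colonies with gitter or SGAtools, correct for plate and edge effects, and compare each allele with its control cross. Plate normalisation absorbs your query's mild growth defect. Exclude strains that fail in the control and genes within about 50 kb of your deletion, CAN1 or LYP1. Poor growth of the genes flanking your deletion is a useful sign that selection worked.

Confirm the best hits by tetrad dissection and spot assays. Trafficking mutants can mate poorly or have altered drug sensitivity, so photograph every pilot stage to see whether mating time or doses need adjusting.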